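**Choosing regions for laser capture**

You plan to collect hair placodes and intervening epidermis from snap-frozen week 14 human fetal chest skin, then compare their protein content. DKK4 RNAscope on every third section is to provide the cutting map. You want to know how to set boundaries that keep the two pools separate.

**Problem:** DKK4 marks mouse placodes but leaves uncultured human ones essentially unstained, despite being detectable by RT-PCR. Your map would assign placodes to the epidermal pool.

**Remedy:** Outline placodes with EDAR, checked against a negative control probe. To verify a DKK4 blank, reserve live pieces before freezing and culture them for about 20 hours with vehicle or 250 ng/mL WNT3A plus 500 ng/mL RSPO2, conditions effective in week 12 scalp. Staining after stimulation validates the probe without demonstrating native expression. At that point, stop adjusting the assay and cut along the EDAR outlines.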